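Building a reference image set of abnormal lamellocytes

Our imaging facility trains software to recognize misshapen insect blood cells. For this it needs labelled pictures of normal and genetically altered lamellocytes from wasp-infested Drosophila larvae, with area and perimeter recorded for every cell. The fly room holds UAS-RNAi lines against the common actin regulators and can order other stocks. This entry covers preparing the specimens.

1. Cross the hairpins to Tep4-Gal4 (Bloomington 76750) at 25°C. Although known as a progenitor driver, it remains active in lamellocytes. The familiar atilla-Gal4 starts later and is weaker there, so cells labelled "knockdown" could retain their protein.
2. Generate the abnormal class with frl, Rac2 or Cdc42 RNAi, using two lines each, because these give stellate cells. WAVE or Arp2/3 RNAi would fill that class with normal-looking lamellocytes. Use luciferase RNAi for the normal class.
3. Bleed infested third instars. Reject prepupae, whose larger, longer lamellocytes would blur the classes.
4. Spread cells for one hour on glass coated with 0.5 mg/ml concanavalin A. Fix, then stain with phalloidin for outlines and anti-Atilla for identity.
5. Record circularity, 4π × area / perimeter², which falls as cells become stellate.
6. Stain for the target where antibodies exist. It should largely vanish from lamellocytes and persist in adjacent plasmatocytes, which shows that the stain worked. Depletion with this driver is established only for Frl and WAVE.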